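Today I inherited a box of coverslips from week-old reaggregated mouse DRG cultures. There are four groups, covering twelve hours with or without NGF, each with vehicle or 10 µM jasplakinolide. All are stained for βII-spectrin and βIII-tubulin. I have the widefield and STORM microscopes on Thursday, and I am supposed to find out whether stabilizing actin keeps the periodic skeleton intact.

My first impulse is to score the rings wherever I see them, but that would flatter the drug. It keeps most regions ordered while clearing spectrin from others. Deprivation by itself leaves spectrin present but disordered. I need two numbers to distinguish those outcomes.

I'll pick axons with the spectrin channel hidden, taking unbundled ones under 700 nm wide, from about 3 mm beyond the somata to 40 µm short of the tip. Healthy proximal axons may look poorly periodic. That rests on little evidence, so I'll check my controls.

My first number is widefield occupancy, meaning spectrin-positive tubulin centerline length divided by total centerline length. I'll fix one threshold from background, test nearby values, and verify that focused tubulin crosses every gap.

My second is STORM amplitude. Using 10 nm bins, I'll average each axon's autocorrelations over 1,900 nm segments and subtract the 95 nm trough from the 190 nm peak. I'll run it with and without blank segments.

Normal amplitude with reduced occupancy would mean patchy preservation. The drug-plus-NGF group will show what jasplakinolide removes by itself.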